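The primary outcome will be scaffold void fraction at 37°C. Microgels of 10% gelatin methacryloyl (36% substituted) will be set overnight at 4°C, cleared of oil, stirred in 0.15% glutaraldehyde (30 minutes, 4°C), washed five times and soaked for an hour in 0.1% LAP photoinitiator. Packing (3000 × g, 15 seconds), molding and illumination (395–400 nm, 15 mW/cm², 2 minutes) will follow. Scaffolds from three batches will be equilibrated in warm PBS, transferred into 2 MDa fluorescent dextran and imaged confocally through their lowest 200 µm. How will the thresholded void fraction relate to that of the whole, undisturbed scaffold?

Dextran of 2 MDa fills the connected spaces between microgels but is largely excluded from the gel, so the bright fraction of a stack measures void space. Glutaraldehyde keeps each microgel from melting at 37°C, and light then joins neighbours through their methacryloyl groups. The pretreatment could loosen the packing during transfer if it prevented that bonding. However, glutaraldehyde reacts mainly with the remaining free amines and leaves the methacryloyl double bonds available. A brief, cold, dilute treatment followed by five washes may reduce chain mobility somewhat, but the contacts should still bond well enough to preserve the packing.

The thresholded value will therefore be read as a reasonable estimate of void fraction in the warm, equilibrated scaffold. Slices within about one microgel radius of the bottom will be excluded, because particles pack more openly against a flat surface, as will any too dim to segment. The remaining slices will be averaged under one thresholding rule and reported as the mean and spread of the three batches, with the sampled depth stated.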